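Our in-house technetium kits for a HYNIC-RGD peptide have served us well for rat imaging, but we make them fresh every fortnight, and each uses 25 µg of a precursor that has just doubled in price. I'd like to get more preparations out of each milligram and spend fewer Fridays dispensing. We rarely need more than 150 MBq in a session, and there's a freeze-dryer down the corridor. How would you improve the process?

I'd reduce the precursor to 10 µg per vial and freeze-dry a batch every three to six months. That gives a nominal 100 kits per milligram instead of 40, and still leaves a large excess of peptide over technetium at 150 MBq.

1. Test wet kits with 5, 10 and 15 µg against your current ones, using about 200 MBq in 0.5 to 1 mL. Keep the coligand and tin concentrations unchanged. Choose one step above the lowest amount that reliably gives a full withdrawable dose and 95% radiochemical purity, checking by HPLC and by ITLC for colloid. Assay both the withdrawn liquid and the emptied vial, because at a few micrograms some peptides stay mostly on ordinary glass, which purity tests won't show. Your RGD may stick little, but if losses rise, use silanized vials and keep a little more peptide as carrier.

2. Add 20 to 40 mg of mannitol per vial to form a good cake. Use nitrogen-purged solutions and low-binding plastic. If your recipe uses stannous chloride, typically about 20 µg per vial, dissolve it fresh in dilute HCl and add it last.

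3. Filter through a low-binding 0.22 µm membrane, checking peptide recovery the first time. Dispense 0.5 to 1 mL into sterile vials, half-seat the stoppers and freeze immediately.

4. As a starting cycle, freeze to −40 °C, dry at about −25 °C and 0.1 mbar for 24 hours, then finish at 20 °C for four to six hours. Stopper under nitrogen or vacuum, crimp and store at −20 °C. Check whether the dryer can stopper internally, since air and moisture shorten shelf life.

5. Start with 20 vials, testing three for purity and recovery immediately and at one, three and six months before committing much precursor. Rising free pertechnetate usually means the tin has oxidized.

If the dryer only has a manifold, I'd store nitrogen-flushed wet kits at −80 °C instead, or freeze peptide and coligand aliquots and add fresh tin on the day. Either way, keep acetone and aldehydes away, including in the shared dryer, because they react with HYNIC.

Leaner kits also mean less peptide per rat, which can change RGD uptake. Switch between studies, and keep the injected mass consistent afterward.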